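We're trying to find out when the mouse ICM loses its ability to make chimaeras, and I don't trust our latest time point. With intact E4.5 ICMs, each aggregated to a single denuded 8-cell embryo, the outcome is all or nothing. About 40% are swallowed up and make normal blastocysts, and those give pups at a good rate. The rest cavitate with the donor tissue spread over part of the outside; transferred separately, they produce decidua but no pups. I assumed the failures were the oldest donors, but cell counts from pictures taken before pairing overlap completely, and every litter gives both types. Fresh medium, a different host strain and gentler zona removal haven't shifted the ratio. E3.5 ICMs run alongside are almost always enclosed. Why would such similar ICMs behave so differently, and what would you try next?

My best bet is that the outcome depends on which face of the ICM touches the host. By E4.5, primitive endoderm forms a polarised epithelium over one side, and that side needs to face the host. Blastomeres touching it can surround it, whereas endoderm facing away stays on the surface, probably because trophectoderm cannot spread over another epithelium. Such embryos cavitate and induce decidua but fail to reach term. Chance orientation would explain two outcomes in every litter, the stubborn ratio and the success at E3.5, before that epithelium forms.

To confirm this in your material, I would try these in order.

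1. Orient the pairs using donors with an endoderm reporter such as Pdgfra-H2B-GFP. The endoderm often looks rougher, but that may not be a reliable guide. Under fluorescence, in M2 with 300 µg/ml phytohaemagglutinin, turn the endoderm towards the blastomeres and nudge them together until they stick. Rinse, culture in KSOM, and recheck or film the first few hours, since pairs can roll. Pair promptly, because endoderm can spread around an isolated ICM. Run the opposite orientation alongside; about 20 per group should reveal a large difference.

2. Stain failures for GATA4 or SOX17, and CDX2, ideally with a donor marker. I expect the outside donor cells to be endoderm. If they are CDX2 positive, suspect surviving polar trophectoderm and improve the isolation. Stain some fresh ICMs too, because endoderm coverage could vary despite equal cell counts.

3. Without a reporter, try sandwiching each ICM between two 8-cell embryos in a narrow depression well. This should give the endoderm two chances of contact and supplies more covering cells, but it may not work, so keep single-host pairs alongside.

4. If enclosure still fails, break up the epithelium with about 10 minutes in calcium-free and magnesium-free medium and gentle pipetting, then aggregate small clumps. The fallback is blastocyst injection, which bypasses enclosure altogether.

Don't report 40% as a loss of potency. Score enclosure separately from donor contribution among enclosed embryos, and confirm that the pups are chimaeric, since the host alone can make a pup. If you change method, repeat the E3.5 point with it.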